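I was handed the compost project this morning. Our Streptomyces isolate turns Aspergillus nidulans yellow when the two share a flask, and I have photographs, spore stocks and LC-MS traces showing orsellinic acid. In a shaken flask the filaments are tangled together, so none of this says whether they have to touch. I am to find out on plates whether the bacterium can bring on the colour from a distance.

My first thought is to spot both on minimal agar. But even that grows a dense mat in which induction barely shows, perhaps because each cell gets too little inducer. I could end up claiming that contact is required when it isn't. I need thin mycelium, so the food has to stay in small plugs.

I'll pour agar with no added carbon or nitrogen, containing 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre, and cut two opposing 15 mm wells. The best spacing isn't known, so I'll try several.

One well gets Aspergillus minimal agar with 1% glucose, 10 mM nitrate and our strain's supplements. The other gets M79 agar. Each plug receives 1 µL of spores, the fungus at 5 × 10⁶/mL and the bacterium at 5 × 10⁸/mL. After about seven days at 30°C, I'm looking for yellow in the thin growth facing the bacterium, before contact, with the far side uncoloured.

Could hunger alone make pigment? A fungus-only plate will tell me. Enriching the agar as a precaution would just bring back the mat. If colour is faint, I'll thin the fungus further.

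I could also overlook buried hyphae, so I'll repeat with the bacterium enclosed in dialysis tubing, expecting weaker colour. Then I'll cut 1 cm squares across both colonies, extract each in 3 mL of acetonitrile, acetic acid and water (79:1:20), and see whether absorbance at 400 nm tracks orsellinic and lecanoric acid by LC-MS.

The evidence for this layout is qualitative, comes from one pairing and doesn't separate density from direct nutrient effects. I'll run uniform minimal plates alongside to see whether it helps ours. Whatever happens, I can't claim that the signal travels in a real compost heap.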